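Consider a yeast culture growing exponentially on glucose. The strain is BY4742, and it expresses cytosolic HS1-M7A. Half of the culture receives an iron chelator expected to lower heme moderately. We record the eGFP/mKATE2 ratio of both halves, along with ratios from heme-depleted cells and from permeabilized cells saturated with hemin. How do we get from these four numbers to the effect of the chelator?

Bound heme quenches eGFP but spares mKATE2. If a fraction f of the sensor is occupied, the ratio is therefore R = (1 − f)R_empty + fR_full. Rearranging gives f = (R − R_empty)/(R_full − R_empty).

Since f cannot fall below zero, detecting depletion requires a partly loaded sensor. That can fail in strains with functional Hap1, where M7A is usually nearly empty. BY4742, however, carries the defective S288C allele, so M7A should start roughly a quarter to half full. Keep M7A, calculate f for both halves, and report the difference.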